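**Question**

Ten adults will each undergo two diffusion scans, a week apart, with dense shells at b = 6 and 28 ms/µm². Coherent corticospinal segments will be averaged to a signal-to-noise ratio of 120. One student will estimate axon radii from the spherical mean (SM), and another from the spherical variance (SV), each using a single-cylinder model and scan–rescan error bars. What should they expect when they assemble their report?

**Model answer**

Each error bar is generated with the analysis held fixed. It therefore omits any error due to that analysis, and two precise answers may lie well apart. Quantum chemistry offers a comparable pattern: a ring's calculated magnetic character can pass a method's diagnostics yet change under another method, for reasons still unknown.

Here, each student may find repeatability of around 5% and wrongly believe that axon size is established. The direction of any gap requires knowledge of this system. SV cancels somas, but in simulations realistic glial processes inflate both radii, usually SM more. The students should thus be prepared for SM to run higher, perhaps by a tenth or so, though human evidence is thin and the glial explanation unproven.

The two radii must agree if the signal comes from one axonal compartment, so their comparison tests something that rescanning cannot. The students should test paired differences per segment and compare Lin's concordance between estimators with that between visits. They should also simulate their noise and try parallel diffusivities of 2.0–2.6 µm²/ms. If disagreement remains, the report should give both as effective MR radii, without presenting SV as the glia-free value.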